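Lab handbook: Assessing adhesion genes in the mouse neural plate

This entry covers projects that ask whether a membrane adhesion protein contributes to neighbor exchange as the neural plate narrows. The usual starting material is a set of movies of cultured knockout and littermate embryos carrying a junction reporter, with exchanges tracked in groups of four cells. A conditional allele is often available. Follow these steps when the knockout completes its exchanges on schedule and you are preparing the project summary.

Test mosaic embryos before describing the gene as dispensable. Competing junctions can respond to relative adhesion, and a full knockout may keep them balanced. Adding knockout litters cannot expose that kind of role.

1. Make small, marked patches of mutant cells, for example by sparse Cre induction. Use the same deletion as in the knockout so that only its distribution changes. Confirm protein loss, because a Cre reporter does not guarantee deletion.
2. Map the genotype and position of each rearranging cell and every cell bordering the group. A protein undetectable at the shrinking junction may still act at the outer boundary.
3. Classify each group by whether its mutant cells are separating, coming together or surrounding it, and by whether one or both of each pair are mutant. Take the most care here, since pooling positions can dilute a strong defect until it resembles background.
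4. Score at a time when wild-type exchanges have finished, so that normal intermediates are not counted as failures. Record whether the old junction persists, a four-way vertex remains, the exchange is complete or the cells have sorted abnormally. Report defective groups divided by groups scored for every class.
5. Compare each class with entirely wild-type groups in the same embryo and with the full knockout. Failures concentrated in mixed groups suggest sensitivity to differences between neighbors.
6. Compare sensitive positions with the protein's localization and with mosaics of its binding partner. Agreement helps identify the contact where it acts.

The evidence for this approach comes from two interacting proteins in the fly retina, where residual activity was possible and the balance explanation is inferred. Your mosaics will test whether it applies here. A defect shows that an imposed imbalance disrupts exchange, without proving that a natural one drives it. If you have no mosaics, state that a role dependent on neighbor differences remains untested.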